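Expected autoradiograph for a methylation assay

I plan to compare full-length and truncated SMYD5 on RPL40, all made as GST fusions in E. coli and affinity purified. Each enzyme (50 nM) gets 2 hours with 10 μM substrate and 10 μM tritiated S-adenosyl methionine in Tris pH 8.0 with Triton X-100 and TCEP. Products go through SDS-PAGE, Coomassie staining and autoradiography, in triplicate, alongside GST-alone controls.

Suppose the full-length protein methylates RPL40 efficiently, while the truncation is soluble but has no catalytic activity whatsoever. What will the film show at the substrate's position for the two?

The film responds to tritium that stays in the gel, so I need to ask what could put label at the substrate's position, roughly 33 kDa for GST fused to mature RPL40. Free S-adenosyl methionine and noncovalently bound cofactor should be lost during denaturation, electrophoresis and destaining, leaving covalently attached methyl groups.

Could something else be labelled there? SMYD5 might methylate itself, but the full-length fusion runs near 73 kDa, and at 50 nM it is 200-fold less abundant than the substrate, so even its breakdown fragments would contribute little. A dead truncation could not label itself at all. A contaminating E. coli methyltransferase would have to survive affinity purification and accept this substrate or something of the same size. I think that is unlikely to give more than a trace, and the GST controls would help to expose it, along with any labelling of the tag.

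Could a real signal be hidden? Tritium's weak emission is largely absorbed within the gel, and Coomassie can reduce the fluorographic signal somewhat. However, efficient turnover with both substrates at 10 μM should supply ample label with the usual enhancer treatment, and equal substrate loading makes the losses similar between lanes.

I therefore expect a clear dark band at the GST-RPL40 position with full-length SMYD5 and no band above background with the truncation, which should resemble the GST-alone control. Coomassie staining should show equal substrate bands in both lanes, because methylation adds too little mass to shift them visibly.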